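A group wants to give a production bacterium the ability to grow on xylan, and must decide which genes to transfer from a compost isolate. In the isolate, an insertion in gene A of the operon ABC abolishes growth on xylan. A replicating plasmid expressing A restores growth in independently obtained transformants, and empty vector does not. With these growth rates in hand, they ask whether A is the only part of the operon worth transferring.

The choice depends on what the rescued cells express, which follows from how they arose.

The insertion breaks A and may silence B and C. Introducing a plasmid that shares sequence with A then allows three states:

- Free plasmid supplies A alone.
- One crossover beyond the insertion puts the plasmid promoter and intact A before B and C, supplying all three while retaining resistance.
- Two crossovers flanking the insertion remove it, again supplying all three.

Each state could yield growth, so growth cannot distinguish them. Neither can empty vector, which lacks homology, nor replicate clones, which may all change alike.

Two further measurements are therefore needed. Quantify B and C expression in the wild-type, mutant, empty-vector and rescued growth cultures. Then examine rescued clones by junction PCR for integration, and with primers outside the cloned region for repair. These crossovers are an inferred explanation of unknown frequency, so assume no particular state.

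Growth with B and C silent supports trying A alone. If they are expressed, dropping them from the construct is unjustified.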